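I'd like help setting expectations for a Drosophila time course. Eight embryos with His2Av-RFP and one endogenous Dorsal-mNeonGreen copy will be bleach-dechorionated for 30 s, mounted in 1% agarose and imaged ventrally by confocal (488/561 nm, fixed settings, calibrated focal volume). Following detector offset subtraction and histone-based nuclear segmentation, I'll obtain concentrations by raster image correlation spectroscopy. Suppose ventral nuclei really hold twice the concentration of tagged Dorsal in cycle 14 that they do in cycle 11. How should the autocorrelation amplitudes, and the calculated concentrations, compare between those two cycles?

The cycle 14 autocorrelation amplitude should be about half the cycle 11 amplitude, and the calculated concentration about twice as high.

The normalised amplitude is inversely proportional to the mean number of independently moving fluorescent molecules in the focal volume. Doubling that number makes the signal brighter but its relative fluctuations smaller. Your calibrated volume is the same in both cycles, so the ratio of molecule numbers is also the ratio of concentrations. The smaller nuclei of cycle 14 don't alter this, because they are still much larger than the focal volume and you are correlating pixels within the nuclear mask.

Embryos do autofluoresce under 488 nm excitation, and offset subtraction won't remove that light. Uncorrelated background lowers the amplitude by the square of the fraction of signal that comes from the tag, which inflates the concentration. However, the main sources are the yolk and vitelline membrane, which confocal sectioning and your histone mask largely exclude, and ventral nuclei are where Dorsal is brightest. As a rough illustration, a constant background equal to 5% of the cycle 11 signal would raise the estimates by about 10% in cycle 11 and 5% in cycle 14, turning a ratio of 2.0 into 1.9. Background would have to be a substantial fraction of the nuclear signal to obscure the doubling.

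Expect your eight embryos to scatter around a twofold rise in tagged Dorsal.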